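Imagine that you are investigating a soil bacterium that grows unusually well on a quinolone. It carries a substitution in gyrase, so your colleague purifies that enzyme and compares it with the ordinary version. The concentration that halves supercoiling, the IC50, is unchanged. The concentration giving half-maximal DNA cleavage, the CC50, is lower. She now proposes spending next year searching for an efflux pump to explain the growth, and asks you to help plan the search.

A cleavage curve has a height as well as a midpoint, and the midpoint tells you nothing about the height. Quinolones poison gyrase by holding it on broken DNA. If the variant traps hardly any complexes, it can resist the drug while reaching half of its own feeble maximum very early. Nor does the IC50 settle things, because the drug may still stop catalysis. Your colleague has not yet ruled gyrase out, and her whole year depends on doing so.

Here is what you do. First, titrate both proteins to saturation using the same amounts of enzyme and DNA. Check their activity without drug, or a bad preparation will fool you.

Second, measure the product the drug induces. Here that is linear plasmid, though for a drug making single-stranded breaks it would be nicked plasmid. Express it as a percentage of input DNA. Please don't set each curve's top to one hundred percent, because that throws away the answer.

Third, fit cleavage = baseline + A × c^h / (CC50^h + c^h). Here c is drug concentration, h is the Hill slope and A is net maximal cleavage. Give each enzyme its own baseline, since a tenth or more of the DNA can be cut without drug.

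Fourth, and this matters most, divide the variant's A by the wild type's, and get the uncertainty from replicates. If A is tiny, distrust its CC50.

Fifth, interpret. With height and potency preserved, the enzyme is sensitive and efflux deserves a look. A markedly lower height, say fivefold, or a higher CC50 puts gyrase back under suspicion. Call smaller losses partial. The evidence covers only a few variants, and no cutoff is validated.

Finally, compare cells that differ only in this substitution, if you can, remembering that a sensitive topoisomerase IV may mask the effect. Then decide about the pump.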